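A cocktail of small molecules helps turn adult fibroblasts into dopamine neurons. Give the same standard recipe to glial progenitors and few dopamine cells appear. They do better in a simpler medium, possibly because they are developmentally nearer to neurons. A shared recipe can thus underrate a candidate whose needs lie elsewhere.

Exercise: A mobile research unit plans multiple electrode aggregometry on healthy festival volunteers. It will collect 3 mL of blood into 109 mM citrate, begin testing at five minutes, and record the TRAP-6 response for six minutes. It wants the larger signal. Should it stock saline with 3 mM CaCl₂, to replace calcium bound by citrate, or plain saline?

Solution: Two options are being weighed under one fixed condition, so ask whether their merits depend on it. Each candidate has its own favourable range, and a choice that is sound in one range can be poor outside it.

The diluents take the place of the cell types, and time since collection takes the place of the medium. Reasoning from calcium binding alone overlooks that time, and here would make the volunteers seem less responsive than they are. A cell biologist can adjust the medium to the cells, but this unit has fixed its timing and must pick the diluent to fit.

Which one fits is a matter of observation, with no established explanation. Calcium gives the higher TRAP response in blood rested for 30–120 minutes. At five minutes it loses about 30% of that response, while plain saline loses nothing and apparently overtakes it.

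Stock plain 154 mM NaCl (9.0 g/L), and mix it warm with an equal volume of blood. Because that ranking rests on limited evidence, compare both diluents beforehand on several donors' split samples at five and 30 minutes, and note every sample's actual delay.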